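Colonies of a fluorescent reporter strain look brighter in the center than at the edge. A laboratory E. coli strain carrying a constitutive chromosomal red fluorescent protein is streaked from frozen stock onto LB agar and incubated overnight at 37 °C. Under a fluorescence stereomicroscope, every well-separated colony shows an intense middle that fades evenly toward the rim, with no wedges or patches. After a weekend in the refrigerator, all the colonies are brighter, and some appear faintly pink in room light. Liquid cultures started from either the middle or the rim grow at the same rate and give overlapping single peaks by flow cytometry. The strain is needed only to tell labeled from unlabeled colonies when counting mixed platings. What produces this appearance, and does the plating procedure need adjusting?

This is normal colony geometry plus fluorescent protein maturation, and your plating procedure is fine. A colony is a dome, so the microscope collects light from many more cells through the middle than at the thin rim. The center also holds older cells whose protein has had longer to become fluorescent, while cells at the growing edge keep diluting mature protein with newly made, dark protein.

Maturation also explains the weekend brightening. Many red proteins form their chromophore slowly, in an oxygen-dependent reaction that continues in the cold after growth stops. Enough mature protein makes colonies visibly pink. Loss or mutation of the reporter would typically give wedges or entirely dark colonies, and your matching growth rates and flow peaks show no sign of a heritable difference between middle and rim.

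For counting, score any colony with a clearly fluorescent center as labeled. Aim for roughly 30 to 200 colonies per plate so that few touch, count the total under white light, then count the red ones at fixed magnification and exposure. On the first run, plate each strain alone as well, using the unlabeled one to set the background and the labeled one to confirm that even its smallest colonies are detectable.

If small colonies are ever hard to call, leave the plates for a few hours at room temperature or overnight in the refrigerator, treating all plates alike. Photographing each plate in both channels without moving it makes dim colonies and touching pairs much easier to score.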